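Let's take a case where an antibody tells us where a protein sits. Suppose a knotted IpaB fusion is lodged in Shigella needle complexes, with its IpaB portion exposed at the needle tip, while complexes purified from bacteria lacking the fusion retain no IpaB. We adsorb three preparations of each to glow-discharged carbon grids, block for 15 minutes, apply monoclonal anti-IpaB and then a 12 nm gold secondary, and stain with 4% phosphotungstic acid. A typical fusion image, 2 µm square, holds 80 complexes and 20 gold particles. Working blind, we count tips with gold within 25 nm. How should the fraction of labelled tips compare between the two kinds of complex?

Immunogold negative staining is best suited to sturdy, purified particles such as viruses and pili. It relies on the antigen staying attached during washing, the epitope being accessible, and the particles being sparse enough for gold to be assigned to a particular site. Needle complexes are robust, with a base and tip that are easy to distinguish. Here the knot anchors the fusion and the IpaB portion is exposed, so the first two requirements are reasonably met.

The third deserves a calculation, since stray gold could land beside a tip by chance. Twenty particles in 4 µm² give a density of 5 per µm², and a circle of radius 25 nm covers about 0.002 µm². Even if every particle were scattered randomly, only about 1% of tips would score, or roughly 0.8 per image. Chance labelling of 10% would require about ten times as much gold. The complexes lacking IpaB also measure this background directly, along with any tendency of the antibodies to stick to needles.

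Incomplete detection is the other concern. Adsorption to carbon can hide the single epitope of a monoclonal antibody, and two antibodies plus a gold particle can occasionally span more than 25 nm. These effects lower the count, but would have to remove nearly all specific labelling to erase the difference, which is unlikely for an exposed protein at the end of a projecting needle.

The fusion complexes should therefore show a clearly higher fraction of labelled tips, with the controls at roughly 1% or less. Only a minority of fusion tips will score, since 20 gold particles among 80 complexes set a ceiling of about 25%, and stray or clustered gold will reduce that. The excess over the control supports IpaB being at the tip, although it underestimates the fraction of complexes that carry it.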